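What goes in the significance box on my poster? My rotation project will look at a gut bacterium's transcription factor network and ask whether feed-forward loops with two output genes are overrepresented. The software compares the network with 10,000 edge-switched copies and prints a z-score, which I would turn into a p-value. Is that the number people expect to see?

Successive edge-switched networks are correlated, so 10,000 carry less information than 10,000 independent ones. That probably explains why reruns on a transcription factor network can give z-score p-values many orders of magnitude apart.

Use four seeds with 10,000 copies each, keeping every gene's incoming, outgoing and mutual degrees, and save all counts. Test your loop's count and its concentration (count over all connected four-gene subgraphs), because their p-values can differ considerably. Put two lines in the box, "count" and "concentration", each showing its p-value range across the four runs.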